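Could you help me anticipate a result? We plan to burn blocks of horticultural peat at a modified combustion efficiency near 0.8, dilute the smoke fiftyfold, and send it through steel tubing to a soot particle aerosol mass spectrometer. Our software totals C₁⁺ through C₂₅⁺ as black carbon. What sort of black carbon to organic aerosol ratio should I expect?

You will be looking for a trace component by applying harsh conditions to a large excess of something else. Such treatments seldom act only on their target, and whatever they make gets credited to the original sample. Biochemists meet this when they restore copper and zinc to the enzyme SOD1. The treatment can also oxidize its sulfur groups, which may explain some of the resistance to clumping attributed to the metals.

Your treatment is an intense infrared laser, and at that efficiency your peat will smolder, giving almost wholly organic particles. With smoldering forest duff and litter, C₅⁺ and larger ions can supply about 90% of the cluster signal, probably because the laser chars organics. I would therefore expect a very low true ratio, and suspect that your software will overstate it, perhaps tenfold. The evidence comes from few burns on one instrument, so peat needs checking.

Calculate black carbon from C₁⁺ through C₄⁺ only, and base its ionization efficiency on those four ions. Don't keep C₅⁺, which is the biggest contributor to the excess. Divide by organic aerosol from the same laser-on periods. Then collect filters for thermal-optical elemental carbon (EC) and organic carbon (OC), correcting OC for adsorbed vapor. If peat behaves like duff, EC/(1.8 × OC) should lie near your four-ion ratio and far below the full sum.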